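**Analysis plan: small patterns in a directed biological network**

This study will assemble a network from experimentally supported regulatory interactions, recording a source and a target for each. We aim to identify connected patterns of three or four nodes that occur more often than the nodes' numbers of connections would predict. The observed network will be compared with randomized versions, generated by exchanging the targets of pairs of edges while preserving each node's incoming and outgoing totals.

**Statistic.** Raw count will be primary. We will also calculate concentration, the count divided by that of all connected subgraphs of equal size, and verify which one the software tests. Randomization changes this denominator, so the two can yield contrary conclusions. Concentration findings will be described as a larger share of subgraphs.

**Replication.** Our principal requirement is that a result recur in independent runs. Consecutive switched networks can be strongly correlated, which tends to narrow the null distribution and overstate significance even in a long run. We will therefore generate four separately seeded chains of 10,000 networks, store all counts, and compare histograms, means, standard deviations and verdicts.

Effective sample size will be estimated as N/(1 + 2Σρ), with N networks and autocorrelation ρ at each lag. This cannot replace the comparison, because a trapped chain may appear healthy in isolation.

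**Disagreement.** If chains conflict, we will repeat them with more switches before the first sample and between later ones. If computing time permits, we will use independent random stub pairing, rejecting invalid networks in full. Patterns whose results remain inconsistent will be listed as unresolved.

**Probabilities.** Each chain will supply p = (b + 1)/(N + 1), where b networks score at least as high as the observed one. We will not convert z-scores, since counts may be skewed or have several peaks. No probability below approximately the reciprocal of the effective sample size will be claimed.

**Multiple candidates.** The threshold will be 0.05 divided by the number of patterns tested, and chains will be lengthened if they cannot resolve it. Patterns whose counts are highly correlated across random networks will be discussed as possibly one finding.

**Reporting.** We will state the statistic, sampler settings, fold enrichment, empirical p-value and between-run range. These checks are precautions against failures of unknown prevalence, and passing them does not establish uniform sampling.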